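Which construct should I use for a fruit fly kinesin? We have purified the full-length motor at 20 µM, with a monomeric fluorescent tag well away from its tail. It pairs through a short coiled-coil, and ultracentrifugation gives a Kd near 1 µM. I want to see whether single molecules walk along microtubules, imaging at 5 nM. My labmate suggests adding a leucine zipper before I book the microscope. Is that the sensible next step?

A run appears in your movie when an active dimer lands on a microtubule. That dimer may have formed in the stock tube, so the number of runs can depend on how recently you diluted it. For that reason, try your native protein first.

At total chain concentration C, equilibrium monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the paired fraction is 1 − M/C. You get about 1% at 5 nM, which makes a zipper look necessary. However, your stock is about 85% paired, and the excess disappears only as exp(−k_off·t). An affinity cannot tell you whether this takes a second or an hour, and a textbook on-rate is too unreliable to settle it. Even if most molecules are autoinhibited, the remainder may supply plenty of events.

1. Keep the motor at 20 µM, with no intermediate working stock.
2. Attach the microtubules, block the surface, prepare the ATP buffer and focus.
3. Dilute to 5 nM, start a timer and load straight away. Do any serial dilutions back to back, and start from the stock for each chamber.
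4. Film for a few minutes. Begin at 5–10 frames per second and adjust so that each run spans many frames.
5. Move between unbleached fields, and plot runs per microtubule length per minute against the timer reading. This shows how long a chamber stays useful.
6. Repeat with a sample left at 5 nM before loading. A lower count supports carryover of dimers, although loss to the tube wall can also reduce it.

This approach works for full-length myosin X without cargo, but slow dissociation is only the likely explanation, and your kinesin may come apart faster than you can load it. If fresh dilutions give nothing, consider the zipper then. Preserve the native coiled-coil geometry, since a fusion can change both speed and stepping.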